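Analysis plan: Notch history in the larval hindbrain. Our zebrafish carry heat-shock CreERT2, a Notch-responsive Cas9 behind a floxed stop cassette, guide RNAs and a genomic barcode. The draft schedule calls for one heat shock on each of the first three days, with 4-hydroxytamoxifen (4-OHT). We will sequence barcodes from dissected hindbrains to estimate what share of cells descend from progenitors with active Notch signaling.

We will replace the daily shocks with closely repeated pulses. Excision is permanent, but each shock probably supplies CreERT2 too briefly to unlock many cells. A few spaced shocks should therefore do little better than one, which edits roughly a fifth of barcodes. Cycling can reach about four fifths without obvious extra mortality.

Embryos will receive 35 minutes at 37°C at 8 hours post-fertilization (hpf), then 10 µM 4-OHT overnight at 28.5°C. At 24 hpf, carriers will go singly into PCR tubes with 100 µl of 10 µM 4-OHT in embryo medium. We will run 16 thermocycler cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, with the lid unheated, refreshing the drug after cycle four. Around 48 hpf, they will spend four hours in dishes of 4-OHT before washing.

Barcodes will be scored as edited or unedited. Because cycling enlarges deletions, we will retain short amplicons and report the unmappable fraction.

Evidence for this schedule is limited, so we will first sequence single-shock and drug-free cycled siblings for comparison and follow survival through day six.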